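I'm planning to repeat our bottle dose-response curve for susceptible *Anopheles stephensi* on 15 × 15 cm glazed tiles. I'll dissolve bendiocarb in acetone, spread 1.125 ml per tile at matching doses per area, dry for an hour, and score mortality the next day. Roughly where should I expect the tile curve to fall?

Whenever doses move between test formats, it is fair to ask whether their killing power moves with them. Sometimes it doesn't: tiles can require about 10 to 200 times more insecticide, making a susceptible colony seem resistant. That unexplained loss, though, belongs to compounds that need the adjuvant MERO, such as clothianidin. Yours is bendiocarb in acetone alone, which performs similarly in the two formats at equal surface doses.

Expect a curve close to your bottle curve, and go ahead with your usual range. Divide each bottle dose in mg by the coated area, about 0.028 m², then divide by 50 to obtain the tile coating concentration in mg/ml.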